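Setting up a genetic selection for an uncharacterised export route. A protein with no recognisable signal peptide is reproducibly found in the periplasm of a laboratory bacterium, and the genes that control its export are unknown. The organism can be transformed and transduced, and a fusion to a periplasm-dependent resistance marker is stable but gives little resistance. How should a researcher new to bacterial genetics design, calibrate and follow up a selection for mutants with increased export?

Select for increased resistance just above the level that kills the parent, using a single chromosomal copy of the fusion so that plasmid copy number mutants can't win. First confirm by blotting that the fusion is intact.

To calibrate, plate the parent on twofold antibiotic steps at the density you'll select at, since crowding changes survival. Include the leaderless marker alone as a negative control and a version with a signal peptide as a positive. Start at two to four times the concentration that stops parental growth.

Grow 10 to 20 cultures from separate colonies and plate about 100 million cells from each. Keep one mutant per culture to avoid siblings, restreak and freeze. If nothing grows, try chemical mutagenesis. Transposons are easier to map, but mostly find negative regulators.

Transduce each mutant's fusion into a clean background. If resistance follows, suspect a change in the fusion, such as an acquired signal peptide, or in its expression. Test the others for increased fusion abundance, resistance to unrelated antibiotics and leakage of a cytoplasmic enzyme. Also check whether they export the leaderless marker alone. That suggests a prl mutation, usually in secY, which lets Sec carry proteins without signal peptides and so can bypass your route. Keep those that pass these tests and put a larger fraction of the native, unfused protein in the periplasm.

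Sequence these alongside the parent, look for genes hit independently, and confirm by transduction and complementation. Then delete each candidate: increased export suggests an inhibitor, while lost export suggests machinery or an activator. If knockouts of one gene dominate, add a second copy and select again with more cells. Check secY early in that round, since rare prl mutants can then make up a large share of the survivors.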